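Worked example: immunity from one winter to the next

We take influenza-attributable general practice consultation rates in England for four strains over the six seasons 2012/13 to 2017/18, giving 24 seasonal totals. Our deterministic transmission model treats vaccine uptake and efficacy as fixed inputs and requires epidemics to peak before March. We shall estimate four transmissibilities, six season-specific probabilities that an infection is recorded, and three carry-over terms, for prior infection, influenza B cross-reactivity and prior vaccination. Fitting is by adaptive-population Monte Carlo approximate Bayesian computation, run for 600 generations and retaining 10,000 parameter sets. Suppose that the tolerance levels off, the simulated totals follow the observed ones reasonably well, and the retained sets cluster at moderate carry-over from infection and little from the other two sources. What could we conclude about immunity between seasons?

I am fitting 13 parameters to 24 totals, with only five transitions between winters. Since the six recording probabilities can absorb each season's overall size, my information about immunity comes mostly from the strain mix, especially whether a strain recedes after a big year.

That comparison assumes that recording cancels between strains within a season. Would it? H3N2, H1N1 and influenza B affect different age groups, which consult at different rates, so it probably would not cancel exactly. A steady difference would be absorbed partly into transmissibility, shifting the inferred attack rates and hence the carry-over needed. That could move my estimate appreciably, but a constant multiplier cannot create alternation between years. To manufacture the signal, relative recording would have to swing severalfold in step with strain dominance, which seems unlikely. Antigenic drift does vary between years, so my single term must represent average effective protection against whatever circulated next.

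I also wonder whether the three sources get an equally sensitive test. Infection histories vary sharply, whereas vaccine uptake is fairly steady and many recipients are revaccinated. Some residual vaccine protection could therefore hide in transmissibility or current efficacy, while B cross-reactivity rests on few substantial B seasons. Still, wholly uninformed parameters should stay spread across their priors. Clustering near zero, assuming broad priors, suggests that larger values worsen the fit. The tolerance plateau alone would not establish that, so I would check that the procedure recovers larger values from simulated totals.

I would conclude that, within this model and these seasons, previous infection with the same strain is the best-supported source of next-winter immunity, giving partial protection, with little additional contribution needed from B cross-reactivity or earlier vaccination. I would trust that ranking more than the magnitudes, and would not read it as a measurement of how long an individual's vaccine protection lasts.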